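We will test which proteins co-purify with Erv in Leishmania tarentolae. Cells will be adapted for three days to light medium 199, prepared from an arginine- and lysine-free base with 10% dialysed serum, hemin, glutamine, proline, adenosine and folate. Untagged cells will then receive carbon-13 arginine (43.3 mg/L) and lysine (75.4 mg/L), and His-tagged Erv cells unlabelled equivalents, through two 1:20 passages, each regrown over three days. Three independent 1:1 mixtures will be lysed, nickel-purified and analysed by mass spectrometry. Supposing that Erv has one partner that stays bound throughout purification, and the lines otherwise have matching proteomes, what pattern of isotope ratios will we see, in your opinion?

Because the tagged cells are light, Erv and its partner should be enriched in light peptides, while background nickel binders come equally from both cultures.

Poor labelling of the heavy cells could blur this distinction by making background proteins look light too. However, two 1:20 passages with regrowth dilute the original protein about 400-fold, leaving roughly 0.25% even without turnover. Dialysis removes nearly all free arginine and lysine from serum, and Leishmania depends on uptake for both. Even 5% residual light material would only shift background light/heavy ratios to about 1.1.

The expected pattern holds. Erv and its partner will show high light/heavy ratios in all three mixtures, with other Leishmania proteins clustering near 1:1.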